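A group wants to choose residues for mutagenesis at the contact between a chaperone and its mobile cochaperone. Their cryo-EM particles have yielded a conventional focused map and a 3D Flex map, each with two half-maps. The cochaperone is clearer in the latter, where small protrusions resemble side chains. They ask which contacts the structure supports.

Write each half-map as signal plus noise: F₁ = S + N₁ and F₂ = S + N₂. With noise unrelated to signal, their expected cross-product is |S|² + ⟨N₁N₂*⟩. Independence cancels the last term, but a shared deformation model may preserve it. Tight masking hides its solvent contribution, so compare both reconstructions' unmasked Fourier shell correlations. A high-frequency excess unique to Flex makes that detail suspect. If it appears, fit only the cochaperone into Flex density, filtered to its local resolution and well short of the excess. Refine everything against the conventional map with reference restraints. That fit identifies a contact surface, without establishing side-chain pairs.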